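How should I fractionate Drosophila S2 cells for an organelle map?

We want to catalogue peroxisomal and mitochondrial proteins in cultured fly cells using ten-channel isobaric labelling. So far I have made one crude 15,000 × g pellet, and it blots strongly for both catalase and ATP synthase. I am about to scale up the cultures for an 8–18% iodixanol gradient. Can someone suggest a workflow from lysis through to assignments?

Best answer: A localisation map needs only reproducibly different distributions across fractions, so two organelles can share pellets and still be resolved. Your single spin pooled particles that finer steps might distinguish.

Pelleting rate follows diameter² × (particle density − medium density), whereas an equilibrium gradient sorts by density alone. Size probably explains why stepped spins can distinguish mitochondria from peroxisomes better than 8–18% iodixanol does. That gradient can give higher overall resolution, but budget roughly four times the cells and three times the fractionation time.

For your pair, I would try differential centrifugation.

1. Break the cells gently in isotonic, detergent-free sucrose, ideally with a ball-bearing homogeniser. Remove intact cells at 200 × g.
2. Take nine successive pellets at rising force, ending near 120,000 × g, and save the supernatant as fraction ten. Add a separate chromatin preparation only if you need to subdivide nuclear proteins.
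3. Put all ten fractions of a replicate in one multiplex, then divide each protein's values by its total.
4. View the markers by principal component analysis, including later components.
5. For each pair, calculate the mean Euclidean distance between marker sets from the full profiles. Divide it by each set's mean internal distance in turn. Values near one mean poor resolution.
6. Look hardest at peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. Include endosomal markers, which can track peroxisomes.
7. Merge unresolved classes, classify and examine cross-validated marker F1 scores. Perhaps 35–40% of proteins will get confident single locations.

The support for this choice comes from one human line and may not transfer to flies. Experience with iodixanol is also mixed: mouse liver peroxisomes separate well, on the dense side of mitochondria, when pelleting precedes a denser gradient. Blot a small trial for both organelles before scaling up.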